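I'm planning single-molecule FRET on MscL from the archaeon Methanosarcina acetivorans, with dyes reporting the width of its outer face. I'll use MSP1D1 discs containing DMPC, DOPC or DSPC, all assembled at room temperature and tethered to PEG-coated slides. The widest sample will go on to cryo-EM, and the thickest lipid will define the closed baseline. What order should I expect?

Best answer: Calling a lipid "thickest" describes it in an unbounded bilayer, yet each of your samples is a small patch with a fence around it. Such patches need not keep their bulk order. One possibility is that some retain too few molecules, which spread out, thin and pull on whatever is embedded in them.

Your scaffold supplies the fence, and DSPC, your intended baseline, is the likeliest to behave that way. If you define it as closed, truly closed samples could look oddly contracted, and you might dismiss real expansion as a dye artifact.

E. coli MscL runs against the thickness prediction: it is closed in DMPC and DOPC discs and largely flattened and expanded in DSPC. My tentative forecast is therefore DSPC widest, with the lowest FRET, and the other two alike. Only that one channel supports the forecast, so assign no state in advance. Use DOPC as a provisional reference and check it against distances simulated from the closed structure. Keep DSPC assembly at room temperature, repeat with independent preparations, and look for increased deuterium uptake at the pore entrance before imaging the widest sample.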